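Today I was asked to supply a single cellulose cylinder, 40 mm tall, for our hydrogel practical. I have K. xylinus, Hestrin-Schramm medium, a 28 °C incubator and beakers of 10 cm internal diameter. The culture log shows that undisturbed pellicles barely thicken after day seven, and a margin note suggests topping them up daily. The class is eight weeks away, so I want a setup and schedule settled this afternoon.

Topping up will sustain growth, but it will not guarantee one piece. A free pellicle gets heavier, goes under even a shallow feed, and is replaced by another that does not bond to it. I therefore have to secure the very first one.

I will hang woven stainless mesh from each rim, rigid and level, with over 40 mm of room above, and bring the inoculated medium just up to it. The aperture should be about 1 mm so that cellulose grows through and still peels away. A 0.2 mm gauze would leave it unattached, and a 2 mm screen would retain more of my harvest. That guidance is only qualitative, so I will check the grip myself.

My surface area is about 79 square centimetres, making a 1 mm feed 7.9 mL daily once the pellicle has formed. At a little under 1 mm of growth per day, I should budget around seven weeks including establishment. I will measure daily, and any liquid gap will send me to the attachment first, then to a smaller feed if pooling continues. A spare cylinder, halved vertically, will show whether the layers hold together.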